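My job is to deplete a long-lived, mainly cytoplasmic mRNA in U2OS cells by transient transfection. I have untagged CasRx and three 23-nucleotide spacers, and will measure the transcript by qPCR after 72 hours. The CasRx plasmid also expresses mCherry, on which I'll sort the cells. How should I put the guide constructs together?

The obvious worry is untransfected cells diluting the knockdown, but sorting deals with that.

What remains is that the guide is born on one side of a barrier and needed on the other. Crossing depends on the kind of cargo and the machinery available, so abundant product can still do little. Something similar happens in leaf cells left in the dark, where a protein can enter chloroplasts yet miss their membranes, probably because it needs light to energise insertion.

If I reach for U6 out of habit, most of my guide will stay nuclear, away from most of the target. I'd get needlessly modest knockdown and blame the spacers.

So I'll use a U1 cassette, whose transcripts are capped and exported. After about 400 bp of human U1 promoter comes an adenosine, then the direct repeat and spacer, in that order for CasRx. None of the snRNA body stays, including stem-loop 4 and the Sm re-import site. I'll finish with the native downstream ten or so nucleotides and the 3′ box, and leave CasRx untagged.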